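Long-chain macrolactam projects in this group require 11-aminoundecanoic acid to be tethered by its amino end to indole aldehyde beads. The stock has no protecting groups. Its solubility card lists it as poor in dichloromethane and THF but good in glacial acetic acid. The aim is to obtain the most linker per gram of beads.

Most people would try trimethyl orthoformate as the dehydrant in acid, but molecular sieves give around triple the loading. Support for that figure is limited, so confirm it by Fmoc assay.

1. Predissolve 20 equivalents of linker in 7.5 mL of acetic acid so that it can react.
2. Add 5 mL of dry methanol, 150 mg of resin and 5 g of 3 Å sieves to capture water. Shake for 18 hours at 37 °C.
3. Remove the sieves, then reduce the imine with 30 equivalents of NaBH3CN for 18 hours at room temperature. Vent inside a hood, since hydrogen and HCN may escape.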